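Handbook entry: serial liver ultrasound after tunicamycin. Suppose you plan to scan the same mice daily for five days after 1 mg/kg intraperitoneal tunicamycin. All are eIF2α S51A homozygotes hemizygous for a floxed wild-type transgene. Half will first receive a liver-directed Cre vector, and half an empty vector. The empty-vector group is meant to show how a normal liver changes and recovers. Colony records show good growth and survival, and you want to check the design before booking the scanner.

Change the reference group before you book. Even without Cre, these homozygotes suffer extensive hepatocyte death at this dose and die within three days. You would lose the later scans, and the early ones could understate the effect of the mutation.

1. Give the empty vector to heterozygous littermates that carry the transgene, and use them as the normal reference. They have an endogenous wild-type allele, and most survive this challenge. Your existing cross may already supply them. Add wild-type mice if one allele might be insufficient.

2. Keep empty-vector homozygotes as their own group, because they may be partial loss-of-function mutants. They are the right comparator for what deleting the transgene in liver changes, but they cannot stand for normal recovery.

3. Do not approve controls from colony records or qPCR. Resting health does not establish function under stress, and this transgene raises total liver eIF2α mRNA many times over while raising protein by less than half. Too little wild-type protein probably explains the deaths, although uneven expression could also do so.

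4. Shorten the schedule for the homozygotes. First try final scans and collection at 24 hours or sooner, with heterozygotes collected at the same hour. If you need later images, pilot a lower dose, since you cannot assume it will be tolerated.

5. Before using homozygotes as stress controls under any revised protocol, challenge a few beside heterozygous carrier littermates. Follow weight, clinical signs and ALT for the whole planned period, with humane endpoints, so that a late decline is not missed. If they match, confirm this on the ultrasound measure itself. Repeat the check whenever the stressor, dose or duration changes.

Book the five-day series for heterozygous carriers, and a separate short series for comparing all three groups.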